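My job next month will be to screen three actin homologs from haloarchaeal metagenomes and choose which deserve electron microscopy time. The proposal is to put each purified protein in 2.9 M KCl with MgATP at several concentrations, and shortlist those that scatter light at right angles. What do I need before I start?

I mustn't reject a candidate just because it stays dark. Salactin from Halobacterium pellets with ATP at this salt concentration but can fail to scatter, and adding PEG gives it a scattering threshold close to its pelleting one. That may not carry over to my proteins, but it's where I should begin.

I'll use 17.6% PEG 8000 and 3 mM MgATP, reading at 315 nm against matched blanks after three hours at 37 °C. I'll also pellet each series without PEG, and let that reference settle any disputed place on the shortlist.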